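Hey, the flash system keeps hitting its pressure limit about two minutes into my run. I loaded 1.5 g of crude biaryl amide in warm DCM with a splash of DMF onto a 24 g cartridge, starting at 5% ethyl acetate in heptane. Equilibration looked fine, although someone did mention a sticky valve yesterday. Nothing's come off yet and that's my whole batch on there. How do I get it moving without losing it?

Your amide has most likely precipitated at the top of the cartridge as the warm DCM cooled and met the heptane. It should all be recoverable. Stop the pump, let the pressure fall before opening any fittings, and don't raise the limit.

1. Collect everything from now on, including the waste line, in clean flasks.
2. Replace the cartridge with a union and pump briefly. Normal pressure points to the cartridge. High pressure means a blocked line or that valve, although the normal equilibration makes a valve fault less likely. If you injected through the valve, rinse it with DCM and keep the rinse. If it still sticks, move the cartridge to another system.
3. If the cartridge is blocked, prime the lines with DCM, reconnect it and pump at 2 to 5 mL/min. If it barely flows, let it soak for ten minutes between attempts. Add 5% methanol if DCM alone doesn't clear it.
4. As the pressure drops, increase the flow and wash everything off, finishing with 10% methanol in DCM. You'll probably lose the separation, but you can rerun it. Check by TLC, since DMF and the solvent change can confuse the UV trace.
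5. If nothing passes, cut the depressurised cartridge open in the hood. Stir the silica and top frit with 10% methanol in DCM, using three 75 mL portions and filtering each time. Keep the silica until you've accounted for the mass.

Before rerunning, remove the DMF, which smears bands, by dissolving the crude in ethyl acetate and washing three times with 5% aqueous lithium chloride. Then dry load on 3 to 5 g of silica or Celite, preferably with a 40 g cartridge. Choose an eluent that gives an Rf of about 0.25. If the amide is barely soluble in ethyl acetate/heptane, use a gradient of ethyl acetate or methanol in DCM.

Try recrystallising a little first, though, because something that crashes out this readily may not need a column.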